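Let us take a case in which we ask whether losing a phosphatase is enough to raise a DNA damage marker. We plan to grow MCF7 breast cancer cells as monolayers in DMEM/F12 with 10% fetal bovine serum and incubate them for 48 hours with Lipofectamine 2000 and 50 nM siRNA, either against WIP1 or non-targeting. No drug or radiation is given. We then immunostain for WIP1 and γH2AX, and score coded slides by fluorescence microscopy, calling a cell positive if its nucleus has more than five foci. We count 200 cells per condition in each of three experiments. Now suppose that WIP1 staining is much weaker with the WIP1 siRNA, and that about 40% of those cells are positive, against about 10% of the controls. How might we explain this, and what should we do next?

Lipofectamine carries siRNA into cells, where it directs destruction of the matching mRNA, and the existing protein then decays. WIP1 normally removes phosphate from γH2AX and dampens ATM, a kinase that produces it. We might wonder whether two days of transfection could itself cause foci, but our controls received the same lipid and siRNA dose for the same time. Any such stress is already included in their 10% and cannot explain either the rise to 40% or the weaker WIP1 staining.

We therefore read the result as showing that WIP1 depletion raises γH2AX without an added damaging agent. MCF7 cells have an amplified WIP1 gene and, like other dividing cells, suffer spontaneous damage during replication. With less phosphatase, the resulting signals spread further and last longer, so more nuclei exceed five foci.

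Next we would confirm the finding with a second siRNA and rescue it with siRNA-resistant WIP1, comparing active and phosphatase-dead versions. A comet assay would then help us tell whether the cells carry more breaks or simply erase the marker more slowly.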